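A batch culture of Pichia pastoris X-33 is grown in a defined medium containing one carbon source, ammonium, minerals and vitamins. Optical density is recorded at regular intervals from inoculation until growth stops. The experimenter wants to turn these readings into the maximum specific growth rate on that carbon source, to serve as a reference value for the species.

Such readings arise because cells multiply in proportion to their mass X. Thus dX/dt = µX, and ln(OD) rises with slope µ during exponential growth.

Each gram of new cells requires h milligrams of histidine. If cells can synthesize at most q milligrams per gram per hour, then approximately µ = min(µmax, q/h). The slope therefore equals µmax only when synthesis keeps pace. X-33, though marketed as wild type, has an impaired His4 (C557G) and grows slowly on its own supply.

Adding histidine to both preculture and culture lifts this ceiling. With h around 10–15 mg/g and a yield of 0.5 g/g, S g/L glucose requires 5S to 7.5S mg/L histidine. Hence 40 mg/L covers 5 g/L glucose.

Because q is poorly known, the bias must be measured. Fit hourly readings from replicates given no histidine, the calculated dose and twice that dose. Once doubling adds nothing, the bias is 1 − µ(without)/µ(with).

This argument leaves untouched the more than 70 other mutations inherited from GS115. A species reference should therefore come from the ancestor, Y-11430 (CBS7435).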